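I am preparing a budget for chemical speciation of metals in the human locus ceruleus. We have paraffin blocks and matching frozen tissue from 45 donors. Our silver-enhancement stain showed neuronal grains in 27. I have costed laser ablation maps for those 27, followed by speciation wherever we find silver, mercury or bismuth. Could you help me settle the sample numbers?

Budget maps for all 45, using sections adjacent to those stained. Your stain develops only reactive inorganic deposits, whereas ablation detects any form, so your shortlist could discard the very compounds you want to characterize. Allow speciation for half or more of the 18 negatives, mostly for silver. That allowance rests on thin evidence, so revise it as maps arrive. Keep stained cases with blank maps, which may hold trace deposits. Also fund restaining after potassium cyanide treatment, with safety precautions, and attribute grains to silver only if this removes them.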